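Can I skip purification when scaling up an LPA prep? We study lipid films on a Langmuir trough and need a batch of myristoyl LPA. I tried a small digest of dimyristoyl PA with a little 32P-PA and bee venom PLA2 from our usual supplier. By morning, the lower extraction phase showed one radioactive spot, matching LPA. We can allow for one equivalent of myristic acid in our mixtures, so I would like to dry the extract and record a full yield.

Recording a full yield could credit you with LPA you do not have and leave a third surface-active lipid out of your film composition. Commercial bee venom PLA2 can produce monoglyceride as well, most likely because a phosphatase impurity attacks the LPA. Radioactive phosphate washes into the upper phase, and monoglyceride remains below with nothing to reveal it on film.

That explanation rests on qualitative observations with a PA analogue, and there is no established percentage. Check your bottle before scaling up.

First, sample a small digest over time alongside a tube without enzyme. If you can get PA labelled in the glycerol or sn-1 chain, include it, since that label stays with the monoglyceride.

Second, count the starting material and both phases. Upper-phase counts can include intact LPA, so recover that into butanol or resolve it chromatographically before calling anything phosphate.

Third, subtract the control's phosphate counts from the digest's and divide by the input counts. Call this f. Assuming everything went through LPA, a mole of PA gives 1 − f moles of LPA, f of monoglyceride and one of myristic acid, before handling losses.

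Fourth, look at the neutral lipids, which is the decisive check for your films. They run together near the front in phospholipid systems, so use hexane/diethyl ether/acetic acid at about 60:40:1 and visualise with primuline. Spot monoglyceride, diglyceride and fatty acid standards. A diglyceride band would point to dephosphorylation of PA itself.

Fifth, if monoglyceride appears, cut the time or enzyme dose, or buy a purer grade. Since composition matters on a trough, recover the LPA by preparative TLC and stain a sample again. Allowing for myristic acid does nothing about monoglyceride.

Finally, measure the LPA by phosphate assay or as counts divided by the PA's decay-corrected specific activity. You can treat the unpurified extract as LPA plus fatty acid only if phosphate release and monoglyceride both prove negligible.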